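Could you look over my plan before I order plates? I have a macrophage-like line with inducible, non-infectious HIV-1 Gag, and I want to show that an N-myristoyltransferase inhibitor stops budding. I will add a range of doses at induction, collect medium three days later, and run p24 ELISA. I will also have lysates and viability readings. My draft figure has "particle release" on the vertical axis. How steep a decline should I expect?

Expect the curve possibly to climb, even if budding stops. Gag that cannot assemble appears to leave cells in soluble form, and ELISA counts it along with particles. Total p24 can roughly triple while particles become undetectable. That size rests on a single engineered line, so use it only as a guide.

Your most important change is to measure pelleted Gag separately.

1. Pick a dose that reduces clickable myristate analog incorporation without lowering viability, since dying cells spill Gag.
2. Clear the medium at 3,000 g for 10 minutes. Save some for ELISA, and rename that axis "total supernatant p24".
3. Spin the rest through 20% sucrose at roughly 120,000 g for one hour at 4°C. Blot equal proportions of the pellets for Gag, alongside your lysates.
4. Divide treated by matched vehicle for total, pelleted and cellular Gag.

A higher total, a weaker pellet and steady cellular Gag point to blocked assembly with soluble release. The exit route is unknown, but you can confirm soluble Gag by assaying the layer above the cushion.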